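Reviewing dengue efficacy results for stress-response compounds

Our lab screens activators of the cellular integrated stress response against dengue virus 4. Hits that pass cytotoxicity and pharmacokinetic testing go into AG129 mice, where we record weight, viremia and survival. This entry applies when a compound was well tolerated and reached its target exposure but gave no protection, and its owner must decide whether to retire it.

1. Compare the compound with vehicle in infected bone marrow macrophages from both AG129 and wild-type mice before retiring it. AG129 animals have no type I or II interferon receptors, so they can conceal the benefit of any host-directed drug that needs them, whatever its nominal pathway.

2. Match conditions, stay below toxic concentrations, and measure viral RNA and infectious titer. Verify replication in wild-type cultures, since inhibition is invisible at the detection limit.

3. Calculate log10(vehicle titer / treated titer) for each strain and test the genotype-by-treatment interaction, because untreated yields can differ.

4. Hold the decision if activity appears only in wild-type cells, since the mice may have been unable to respond. Activity in both supports retirement, while activity in neither points to cell-type specificity.

5. Confirm a strain difference using receptor blockade or background-matched knockouts. Other genes could be responsible, and the evidence behind this precaution remains preliminary.

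6. Log held compounds as unresolved and test them in primary human cells, because an inconclusive failure does not demonstrate efficacy.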